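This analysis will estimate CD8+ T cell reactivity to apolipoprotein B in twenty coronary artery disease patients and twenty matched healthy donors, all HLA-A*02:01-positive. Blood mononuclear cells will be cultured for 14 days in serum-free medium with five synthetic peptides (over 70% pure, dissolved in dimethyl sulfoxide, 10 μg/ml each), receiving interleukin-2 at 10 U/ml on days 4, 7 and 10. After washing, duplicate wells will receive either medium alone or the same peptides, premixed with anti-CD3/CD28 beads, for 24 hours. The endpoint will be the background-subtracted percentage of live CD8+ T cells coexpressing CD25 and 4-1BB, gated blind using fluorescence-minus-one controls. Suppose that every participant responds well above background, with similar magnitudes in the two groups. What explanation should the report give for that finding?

The report should attribute the uniform response to polyclonal activation by the anti-CD3/CD28 beads and state that apolipoprotein B reactivity cannot be determined. The beads induce CD25 and 4-1BB within 24 hours regardless of T cell specificity. Because the background wells contain only medium, subtraction leaves this large signal intact, swamping any peptide-specific response. Strong, similar responses would therefore be expected even if nobody recognised the peptides, and would demonstrate neither shared autoreactivity nor equivalence between patients and donors. To measure specific reactivity, restimulation should use peptides without beads, compared against a matched dimethyl sulfoxide control, with beads confined to separate positive-control wells.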